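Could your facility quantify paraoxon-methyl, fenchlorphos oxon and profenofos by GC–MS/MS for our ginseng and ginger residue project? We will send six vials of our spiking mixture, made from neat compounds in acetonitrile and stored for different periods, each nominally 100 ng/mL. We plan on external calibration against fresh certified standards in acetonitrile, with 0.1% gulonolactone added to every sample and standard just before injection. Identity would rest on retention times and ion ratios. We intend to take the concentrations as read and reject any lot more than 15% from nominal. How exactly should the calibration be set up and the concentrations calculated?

Will samples and standards behave alike in the inlet? These organophosphates are lost on active surfaces, and plant extracts can boost their signals by coating those sites. Gulonolactone might not fully equalize that. But your vials contain no ginseng or ginger. Both sides have the same solvent and protectant, so I expect little bias.

Could aging fool the measurement? Hydrolysis would lower the parent concentration, which is what you want to detect. Breakdown products at these levels should barely affect the inlet beside a ten thousandfold excess of protectant. Retention times and ion ratios should distinguish them. Adding gulonolactone just before injection leaves little time for reactions in the vial.

Do the injections themselves change the instrument? They can gradually condition the liner. I would prime it with protectant until a standard responds steadily, then bracket the samples with 100 ng/mL checks that must read within 10%.

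How would I build the curve? I would use a blank and fresh certified standards at 25, 50, 75, 100, 150 and 200 ng/mL. Mix 950 µL of each standard or sample with 50 µL of the same 2% gulonolactone stock. For each compound, fit quantifier area against the concentration before that addition, using a straight line with 1/x weighting and a free intercept. Inject each lot three times in mixed order.

What is the calculation? Concentration equals mean area minus intercept, all divided by slope. The identical dilution cancels, and no matrix or recovery factor applies.

I am fairly confident that your external calibration is sound. Take the concentrations as read, and reject any lot with a compound below 85 or above 115 ng/mL.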